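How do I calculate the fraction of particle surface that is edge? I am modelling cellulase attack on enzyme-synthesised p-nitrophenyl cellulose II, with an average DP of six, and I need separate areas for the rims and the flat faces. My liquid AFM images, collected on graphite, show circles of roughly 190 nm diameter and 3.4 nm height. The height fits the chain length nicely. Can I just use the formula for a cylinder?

Remeasure on mica before calculating. For a flat particle with perimeter P, single-face area A and thickness h, the edge fraction is Ph/(2A + Ph). It depends heavily on the outline, which is what graphite makes unreliable. These oligomers form soft-looking, poorly tracked circles there but appear as rigid sheets on mica, with much the same height. Your good height does not justify a cylinder.

Dry 60 µL of aqueous suspension (about 4 mg/mL) on about 1 cm² of just-cleaved, untreated mica for 16 hours at room temperature. Rinse with deionised water and blow gently with carbon dioxide. Apply a hydrophobic surround, let it set, and fill with about 220 µL of 50 mM sodium acetate, pH 5.0. Image by gentle tapping (about 0.25 N/m, 5 nm radius).

Trace P and A for non-overlapping sheets that look identical in trace, retrace and rescans. Obtain h from several profiles, then calculate each sheet's fraction.

The support effect is only thinly documented, so compare your two image sets. Your fractions will describe dried, rehydrated sheets on mica, which may differ from those in suspension.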